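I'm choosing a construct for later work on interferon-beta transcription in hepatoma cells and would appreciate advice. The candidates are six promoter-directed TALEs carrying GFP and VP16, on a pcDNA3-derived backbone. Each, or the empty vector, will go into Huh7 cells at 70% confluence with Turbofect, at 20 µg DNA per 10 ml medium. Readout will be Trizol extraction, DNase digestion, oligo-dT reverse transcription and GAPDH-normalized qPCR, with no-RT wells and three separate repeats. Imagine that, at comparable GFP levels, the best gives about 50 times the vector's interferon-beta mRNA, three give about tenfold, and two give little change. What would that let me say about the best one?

The two TALEs that do little are your most informative controls. Interferon-beta responds to foreign nucleic acid and cell stress, so it is natural to ask whether transfection or an overexpressed activator could induce it without any targeting. However, the empty vector already accounts for the DNA dose and reagent, and those two constructs supply the same TALE scaffold, GFP and VP16 at comparable expression. If those shared features were responsible, all six should raise the transcript. Huh7 cells also respond weakly to cytosolic DNA, so a general response is a poor explanation for a fiftyfold rise with one repeat array.

With consistent repeats and clean no-RT wells, you could say that the best construct raises endogenous interferon-beta mRNA about fiftyfold over vector, that the effect depends on its DNA-binding repeats, and that it is roughly five times as effective as the next three under these conditions. Comparable GFP means that better delivery or expression is unlikely to explain its lead. It is the one to take forward for your transcription work.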